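How much of the protein in washed fat cells belongs to the cells? Albumin from the isolation buffer lingers through repeated washes, and a total protein assay counts it all, so gels receive less cellular protein than intended. Any measurement that accepts several contributors overstates the one it is meant to report.

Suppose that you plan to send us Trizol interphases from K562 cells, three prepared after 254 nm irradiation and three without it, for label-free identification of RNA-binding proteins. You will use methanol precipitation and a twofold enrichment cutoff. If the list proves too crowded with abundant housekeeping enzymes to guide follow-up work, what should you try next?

Our instrument adds free protein to RNA-linked protein, much as that assay adds albumin to cellular protein. Your controls cannot fully correct this, because irradiated samples carry more free protein into the interphase than unirradiated ones do. Nonbinders can thus show strong enrichment, and further replicates will reproduce it.

Albumin can be omitted from a buffer, whereas this background is part of your cells and has to be matched. We recommend SILAC labeling, with equal amounts of irradiated and unirradiated cells mixed before extraction. From their intensities, CL and nCL, we calculate a bound-to-free ratio of (CL − nCL)/(2 × nCL). Distrust scarce proteins and ratios below 1. Keep undigested material for immunoblots with and without RNase, and report binding only where RNase shifts protein back to its normal mass.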